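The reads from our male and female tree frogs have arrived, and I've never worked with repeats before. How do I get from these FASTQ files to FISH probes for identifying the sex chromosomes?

I'd use RepeatExplorer2, free on its Galaxy server, to find satellites, then order labelled oligos against a mix of sex-biased and abundant ones. It needs no assembly.

- Check the reads with FastQC, then use fastp to remove adapters and poor reads. Keep intact pairs trimmed to one length.
- Subsample each animal equally to about 0.1 to 0.5x coverage. Frog genomes are large, so 500,000 pairs each is a sensible trial run. Interlace the pairs, convert to FASTA, add sample prefixes to the names and combine them.
- Run comparative clustering. The included TAREAN tool flags likely satellites and gives you their consensus monomers.
- Compare normalized male and female counts per cluster. Male enrichment suggests a Y repeat and strong female enrichment a W, while up to twofold excess could also mean X linkage in females or Z linkage in males. Discard mitochondrial and contaminant clusters.
- Pick five to ten candidates, up to half of them for sex bias. Take the most abundant biased ones first, but keep rare ones that are strongly biased or found in only one sex. Ideally, check these by qPCR in several animals of each sex, because even the strongest bias can be one individual's autosomal polymorphism.
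- Fill the remaining places with highly and moderately abundant satellites regardless of bias. Autosomal copies can hide Y or W enrichment, and equal amounts can occupy different positions on the two sex chromosomes.
- Order oligos of 30 to 45 bases from conserved parts of each monomer, end-labelled with Cy3 or FAM. For long monomers or weaker targets, PCR amplify the repeat and label it by nick translation.

For oligos, start with about 20 ng per denatured slide in 30% formamide, 2x SSC and 10% dextran sulfate, overnight at 37 °C. Wash in 2x SSC at 37 to 42 °C, tightening if needed. Run both sexes together with a telomere probe as a positive control, and look for a consistent difference in signal position, number or intensity between homologues in only one sex, in at least three animals of each.

Many tree frogs have barely differentiated sex chromosomes, so finding no diagnostic satellite by FISH is quite possible. In that case, look for sex-linked SNPs in more animals, place them on a related chromosome-level genome, and design an oligo paint for that chromosome. This identifies the pair, though usually not which is X and which is Y.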